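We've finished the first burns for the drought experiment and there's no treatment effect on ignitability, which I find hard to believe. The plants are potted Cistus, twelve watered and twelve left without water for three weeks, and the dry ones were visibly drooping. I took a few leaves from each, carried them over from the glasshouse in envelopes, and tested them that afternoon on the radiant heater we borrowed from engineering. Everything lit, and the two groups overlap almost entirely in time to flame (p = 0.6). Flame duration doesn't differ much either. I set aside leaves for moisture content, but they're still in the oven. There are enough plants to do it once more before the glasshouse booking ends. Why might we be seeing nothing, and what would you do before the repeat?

My first suspicion is that the leaves were closer in moisture than the plants looked. Wilting can begin after modest water loss, and leaves in paper envelopes keep drying, with the watered ones often losing most. The other likely cause is a heater so fierce that everything lights within seconds, compressing any difference.

Your oven samples should help separate these. Calculate water as a percentage of dry mass. If the groups are similar, suspect handling or too mild a drought, although samples weighed at picking would miss the envelope losses. If they differ clearly and ignition took only a few seconds, suspect the heater.

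Before repeating, try spare fresh, half-dried and oven-dried leaves. Reduce the power or increase the distance until these separate clearly, aiming for 20 to 30 seconds for fresh ones. About 25 to 35 kW/m² with a fixed pilot flame is a reasonable start. Keep the drought going meanwhile if the moisture gap was small.

On the day, seal similar-sized leaves of the same age in plastic, keep them cool, and test within an hour, alternating treatments. Weigh each just before burning, and average about five per plant. Plot ignition time against each plant's moisture. If moisture differs, the assay passes its check and the groups still overlap, report the small effect with its confidence interval.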